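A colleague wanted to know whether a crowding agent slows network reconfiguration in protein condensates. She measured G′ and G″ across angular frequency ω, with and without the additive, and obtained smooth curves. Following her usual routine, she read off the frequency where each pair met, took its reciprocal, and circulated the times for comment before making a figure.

**Review**

These times may describe different motions. When a condensate's fast conformational mode has more than about a quarter of the network mode's viscosity, even a tidy crossing can give a time severalfold to over tenfold too short. Crowding could change that balance and reverse the apparent effect.

Refit each pair of curves simultaneously to G′ = Σηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σηᵢω/[1 + (ωτᵢ)²], allowing two modes with nonnegative viscosities ηᵢ and times τᵢ. Check whether both are needed, then plot the longest supported time with bootstrap intervals.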